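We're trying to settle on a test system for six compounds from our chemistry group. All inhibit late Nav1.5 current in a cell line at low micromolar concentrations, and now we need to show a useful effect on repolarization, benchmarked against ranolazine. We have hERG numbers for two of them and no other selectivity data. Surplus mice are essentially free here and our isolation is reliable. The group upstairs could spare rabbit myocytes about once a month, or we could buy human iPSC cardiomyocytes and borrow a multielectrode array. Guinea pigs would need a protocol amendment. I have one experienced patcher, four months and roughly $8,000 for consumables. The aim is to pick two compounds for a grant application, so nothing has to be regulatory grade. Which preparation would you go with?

I'd rank all six in human iPSC cardiomyocytes on the multielectrode array, then confirm the best two or three in rabbit myocytes. Four rabbit isolations are too few to compare seven drugs, and mouse repolarization depends so little on IKr that a hERG blocker could look misleadingly good. Your benchmark could also fail in mouse myocytes, where 30 µM ranolazine can prolong APD90 despite blocking late current, presumably by acting on other channels.

Use your patcher's first month to get hERG data on the other four compounds and peak Nav1.5 block on all six. At low micromolar potency, selectivity may well decide the winners.

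The iPSC cells have little native late current, so induce it with ATX-II, titrating from about 3 to 30 nM for a stable 20 to 40% prolongation of field potential duration. Test four cumulative concentrations, such as 0.3, 1, 3 and 10 µM, in five or six wells per compound across two platings. Include vehicle, ATX-II time controls, each compound alone and ranolazine at 3 to 30 µM. Add mexiletine at 10 µM as a second reference, because ranolazine's hERG block can cancel its shortening in these cells. Pace if possible, and otherwise report beat rate alongside corrected duration.

Favour compounds that reverse the prolongation while preserving spike amplitude and doing little alone. Marked shortening without ATX-II suggests calcium channel block. Allow roughly $5,000 for cells and plates, $1,500 for reagents and the rest for a failed plating, but get quotes first.

Use the first rabbit delivery to establish the ATX-II dose and the other three for paired recordings against ranolazine, measuring APD90 and beat-to-beat variability at 0.5 and 1 Hz near 36 °C.

If the array is single-well or the quotes are too high, shortlist three on selectivity and go straight to rabbit. Your free mice are useful for confirming native late current block in voltage clamp, while guinea pigs justify an amendment only for the funded project. If you do record mouse action potentials, use the more selective eleclazine at 10 µM as your reference for shortening.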